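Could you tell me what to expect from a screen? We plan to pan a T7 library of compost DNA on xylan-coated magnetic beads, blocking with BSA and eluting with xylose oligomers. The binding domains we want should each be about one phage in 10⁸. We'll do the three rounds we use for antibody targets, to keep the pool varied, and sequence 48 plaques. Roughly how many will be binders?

Your stopping point comes from targets that respond quickly, and you will look only once. Under those conditions, anything that is progressing slowly gets recorded as not progressing at all. Plant biologists meet this with Impatiens buds, which take up almost no genes after the customary two or three days with Agrobacterium, yet do well after six, for reasons unknown.

Your rounds are their days, and I suspect you will find no binders, then wrongly blame the compost library.

On glycan-coated wells, T7-displayed carbohydrate binders can gain only about 15-fold per round, even with multivalent display and sugar elution. Weak binding and slower growth of recombinants are probably responsible. At that rate your clone would be one in 30,000 after three rounds, and would need six or more to reach 10%.

That estimate rests on little evidence, and beads may behave differently. Dilute a known xylan binder into insertless phage, down to one in 10⁸, and follow it by plaque PCR to get your own rate. Meanwhile, budget for eight rounds, archive each to keep the earlier variety, and look for recurring inserts in the late ones.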